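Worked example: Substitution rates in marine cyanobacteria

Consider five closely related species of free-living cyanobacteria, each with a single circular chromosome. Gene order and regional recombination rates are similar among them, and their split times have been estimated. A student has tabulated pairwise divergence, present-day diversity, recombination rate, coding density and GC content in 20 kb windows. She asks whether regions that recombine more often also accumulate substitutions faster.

On linear chromosomes, rapidly diverging ends with high recombination can mask a negative relationship in the interior, which then needs separate analysis. A circular chromosome has no ends, and its "middle half" would depend on where the numbering starts. The student should analyze every window as usual.

She first plots divergence by position as a routine check. For each pair, she then computes the covariance of divergence d with recombination X and plots it against split time T. For substitution rate k,

Cov(d, X) ≈ Cov(ancestral diversity, X) + 2T·Cov(k, X).

A positive slope therefore indicates faster substitution where recombination is higher, and a negative slope indicates slower substitution. Larger ancestral populations are an unlikely cause if the change greatly exceeds present-day diversity–recombination covariances. She also tests whether coding density or GC content explains the trend, and obtains intervals by resampling the same blocks for all pairs.

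The slope alone cannot distinguish selection from mutation rate variation. Reported relationships are mixed, so readers should check the direction in their own organisms.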